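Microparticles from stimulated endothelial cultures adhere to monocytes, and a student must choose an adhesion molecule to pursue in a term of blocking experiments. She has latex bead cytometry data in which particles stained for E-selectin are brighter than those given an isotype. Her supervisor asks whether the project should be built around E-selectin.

**Question 1. What must she establish before committing?**

She must show that the staining depends on E-selectin. Antibodies can bind particles lacking their antigen, and neither an isotype nor empty beads measures that binding. The essential comparison uses the same antibody on particles from E-selectin-negative cells. Without it, she could spend the term pursuing background.

**Question 2. How should she run the measurement?**

First, she confirms that several control cell types lack E-selectin. She prepares their particles and the endothelial particles identically in serum-free medium, with independent repeats. CD41 on platelet microparticles provides a positive control.

Second, she stains equal particle amounts with filtered, titrated antibody, holding clone, fluorochrome and concentration constant.

Third, she tests each antibody on particle-free beads blocked with glycine and 5% bovine serum albumin, because labs differ on whether blocking protects latex.

Fourth, if background persists, she tries staining first. She stains about 15 µg of particle protein in 100 µl for 15 minutes and washes at 20,000 × g for one hour. She resuspends in 1 ml, incubates overnight at 4°C with 1 µl of 4 µm aldehyde sulfate beads, and washes at 300 × g. Whether the first wash retains antibody aggregates is uncertain, so she processes antibody alone identically. Neither order is known to be better, and negative particles accompany both.

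If she also runs particles directly, she separates events by annexin V staining and uses 0.05% Triton to distinguish vesicles from protein complexes. Lysis does not demonstrate specificity.

**Question 3. Which outcome supports the project?**

Endothelial particle fluorescence minus negative particle fluorescence must consistently exceed the variation among negative preparations. With a term at stake, she should confirm it by immunogold electron microscopy. Equal shifts give no support for choosing E-selectin, though they do not prove absence. The evidence behind this approach covers few markers, so any replacement candidate needs its own background check.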